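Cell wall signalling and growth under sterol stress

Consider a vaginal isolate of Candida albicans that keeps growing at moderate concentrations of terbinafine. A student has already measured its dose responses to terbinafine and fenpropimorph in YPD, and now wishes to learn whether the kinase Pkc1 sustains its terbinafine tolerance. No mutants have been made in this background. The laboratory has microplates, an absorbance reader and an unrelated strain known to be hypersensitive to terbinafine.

Data for such a question come from paired antifungal dilution series, one of which contains a fixed amount of kinase inhibitor. If the kinase supports tolerance, growth should stop at a lower antifungal concentration in that series. This reasoning holds only when the two compounds work in each other's presence.

The decisive choice is therefore the inhibitor, and for terbinafine it should be staurosporine. Cercosporamide looks preferable because it is more selective, and it does enhance fenpropimorph. Yet with terbinafine, which acts on the same ergosterol pathway, it can conceal a dependence on Pkc1 that genetics reveals. It is even reported to make hypersensitive mutants resistant. The cause is unsettled and the evidence sparse, so the student should test each pairing directly.

First, expose the isolate to staurosporine alone in doubling concentrations from roughly 5 to 1,000 ng/mL, and select the highest that allows about 90% of normal growth. For orientation, 37.5 ng/mL is a working dose with terbinafine. Next, prepare the paired series, extending down to terbinafine levels that alone inhibit growth by less than half. Incubate for 48 hours at 30°C, measure OD600 and calculate:

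Relative growth = (well − blank) / (matching antifungal-free control − blank).

The control for the staurosporine series contains staurosporine. Compare the MIC80 values, which are the lowest concentrations giving relative growth of 0.20 or less.

If the MIC80 does not fall, verify that the inhibitor enhances micafungin. This establishes activity only. To assess compatibility, look for improved growth at inhibitory terbinafine levels and for rescue of the hypersensitive strain. Rescue means that a different inhibitor is needed.

If the MIC80 falls, the result points to Pkc1. Because staurosporine has many kinase targets, firm attribution still requires impairing Pkc1 genetically in this isolate.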